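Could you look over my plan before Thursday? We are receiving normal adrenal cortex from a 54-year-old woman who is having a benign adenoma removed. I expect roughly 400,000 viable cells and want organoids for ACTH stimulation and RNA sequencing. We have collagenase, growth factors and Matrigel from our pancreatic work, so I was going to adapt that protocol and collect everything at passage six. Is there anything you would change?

Yes, leave out the Matrigel and grow the cells in suspension. Adult adrenocortical cells divide sparingly and make organoids by clustering, which gel probably prevents. Once embedded, they tend to grow adherently, and you would risk losing most at passaging. Evidence is limited, so test a matrix on leftover cells if you wish, judging it by recovery after a split.

On Thursday, treat a 24-well plate with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then rinse twice with PBS. Digest the minced cortex in 1,000 U/mL collagenase I for 30 minutes at 37°C, quench with 10% serum and strain at 70 µm.

Resuspend directly in organoid medium containing, in ng/mL, WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100). At 30,000 cells each, you will fill about thirteen wells. Change the medium every three days without discarding the floating clusters.

Also move your stimulation and RNA collection forward to passage three, because growth slows markedly afterwards. If you need more material, request enough tissue to start extra wells.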